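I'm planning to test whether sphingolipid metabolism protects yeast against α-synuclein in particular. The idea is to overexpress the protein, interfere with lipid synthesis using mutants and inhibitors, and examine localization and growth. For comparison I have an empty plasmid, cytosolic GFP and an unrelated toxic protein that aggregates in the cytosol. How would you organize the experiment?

None of your comparison constructs sends a protein to the plasma membrane. All could look unchanged under sphingolipid disruption that drives even harmless membrane-anchored GFP into puncta and sometimes makes it toxic.

Add that control by ending GFP with the last nine residues of Ste18 or Ras2. Express it like α-synuclein, at similar abundance, and check that untreated wild type tolerates it at the membrane. Put everything through every perturbation, assessing puncta separately from perturbed growth divided by unperturbed growth. Wherever anchored GFP responds similarly, conclude that handling is generally impaired. Pursue only α-synuclein's additional response as possibly specific.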